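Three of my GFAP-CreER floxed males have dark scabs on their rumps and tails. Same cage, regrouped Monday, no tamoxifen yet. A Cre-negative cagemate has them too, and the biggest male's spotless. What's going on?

They're almost certainly fighting, and the big, spotless male is your likely aggressor. Rump and tail wounds are typical of bites on a fleeing mouse, and regrouping adult males is the classic trigger. With no tamoxifen given and a Cre-negative affected too, there's no reason to blame your genetics.

Move the big male into his own cage today. Watch the others for ten or fifteen minutes afterward, and again around lights-out if you can, since another may take over. If you see chasing and biting or find fresh wounds, split them further, housing them singly if necessary. Don't put him back or in with other males.

Go over each mouse, parting the fur along the back and checking the belly and genitals, because bites are often more extensive than they look. Let the veterinary staff know today so they can advise on pain relief and wound care. Small, dry scabs are best left in place and usually heal in a week or two. Open wounds, swelling, pus, a blackening tail, hunching, penile injury or trouble urinating need prompt attention. Photograph the scabs now and check daily, since no new wounds after separation pretty much confirms the diagnosis. If lesions keep spreading or the mice are scratching, have the vet check for mites and dermatitis.

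I'd hold the tamoxifen until they've healed and their weights are steady, as wounds and social stress can affect both tolerance of dosing and glial or inflammatory readouts. Record who was bitten and who ends up housed alone, and balance that across groups where possible.

For future cohorts, keep males with their littermates or group them at weaning, with genotypes mixed. At cage changes, carry over some clean, dry nesting material, which helps reduce aggression, and avoid single-entrance shelters where a subordinate can be cornered.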